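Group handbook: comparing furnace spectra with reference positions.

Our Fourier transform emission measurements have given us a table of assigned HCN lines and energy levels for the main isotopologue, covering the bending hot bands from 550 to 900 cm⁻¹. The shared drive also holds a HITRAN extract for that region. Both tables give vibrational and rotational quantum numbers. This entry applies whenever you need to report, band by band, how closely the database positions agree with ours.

Verify and repair the database's branch labels before merging on quantum numbers. A wrong letter pairs different transitions, creating apparent position errors of tens of cm⁻¹.

1. Follow the reference codes to the parent list, which provides labels to compare against. Flag calculated positions and shelve incomplete assignments.
2. Match to the parent on identical lower state, position (0.005 cm⁻¹) and consistently scaled intensity (factor of two). These survive mislabelling, so use them without branch, upper J or upper parity. Vary the limits to expose chance pairs.
3. Tally agreeing, differently labelled and unmatched lines. The fault is established for only one isotopologue in one release, so your own rate decides whether repair is needed.
4. For each conflict, choose the allowed upper level in our table that reproduces E″ + ν, because that sum does not depend on the letter. Save the corrected branch and parity beside the old ones.
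5. Merge on corrected labels with no wavenumber window, so that true discrepancies remain. Plot residuals before and after to confirm the repair, and report relabellings separately.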